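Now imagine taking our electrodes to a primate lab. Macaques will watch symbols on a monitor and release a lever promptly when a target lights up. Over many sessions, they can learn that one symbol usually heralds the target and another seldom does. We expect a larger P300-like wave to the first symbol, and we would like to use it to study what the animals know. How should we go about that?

We start with a warning from humans. In young adults who can report the predictive cue in a speeded visual task, the enhancement can go undetected once response times are equated, while fast and slow trials with that cue differ in much the same way. Results vary among laboratories, and in macaques this is a risk to check.

A monkey can't tell you the rule, so arrange a separate behavioural test of knowledge. Fix your electrodes, a window suited to the species, and one statistical test. Within each animal, pair late trials from the two symbols with release times under 5 ms apart, then try 10 and 15. Next, compare the fastest and slowest thirds for the predictive symbol.

Here is the part to remember. Pairing throws data away, so draw equally small unmatched sets from the same animals and compare the effects with confidence intervals. Believe a disappearance only if those sets keep the difference.

If the difference survives pairing, report information beyond speed. If pairing alone clearly shrinks it and fast trials show the bigger wave, tie it to performance and judge knowledge by your separate test.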